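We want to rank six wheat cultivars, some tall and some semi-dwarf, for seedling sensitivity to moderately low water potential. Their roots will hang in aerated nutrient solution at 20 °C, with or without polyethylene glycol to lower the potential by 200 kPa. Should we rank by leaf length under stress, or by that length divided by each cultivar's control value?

Lowering water potential can bring a second stress along with it, and a ranking then mixes the two. In pots, loamy sand dried this far can harden from about 0.3 to 1 MPa, and 0.75 MPa stunts even well-watered wheat, so an apparent drought ranking may mostly reflect root impedance. That requires a solid matrix that strengthens around the roots. Yours hang in liquid in both treatments, with nothing to harden.

Go ahead, and use the ratio, since raw lengths would penalise naturally short cultivars. Measure the same leaf on every plant, divide each cultivar's stressed mean by its control mean, and treat the lowest ratio as the most sensitive.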